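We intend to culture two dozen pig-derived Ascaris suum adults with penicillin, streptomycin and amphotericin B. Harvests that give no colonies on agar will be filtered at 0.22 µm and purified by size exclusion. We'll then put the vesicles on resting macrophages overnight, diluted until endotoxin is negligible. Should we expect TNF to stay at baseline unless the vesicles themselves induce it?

You are asking two specialised tests to speak for every bacterium. Each responds to a particular property, so an organism without that property reads as nothing. Botanists meet this with phloroglucinol, which detects mainly one lignin residue and can leave lignin-containing anthers nearly unstained, probably when the composition shifts.

Mycoplasma are similarly easy to overlook. They generally form no colonies on routine agar and contain no endotoxin. They also lack penicillin's target, often tolerate streptomycin, and can travel through your filter into the vesicle fractions. Because they stimulate TLR2, TNF could rise and make the vesicles seem inflammatory. I can't tell you by how much.

To make the result interpretable, add ciprofloxacin to your present drugs: 10 µg/mL in all worm washes, then 5 µg/mL in culture, renewed with the medium each day. Don't assume gentamicin will substitute. Run a dedicated mycoplasma assay on each daily harvest beside your plates, and leave out any harvest that fails either.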